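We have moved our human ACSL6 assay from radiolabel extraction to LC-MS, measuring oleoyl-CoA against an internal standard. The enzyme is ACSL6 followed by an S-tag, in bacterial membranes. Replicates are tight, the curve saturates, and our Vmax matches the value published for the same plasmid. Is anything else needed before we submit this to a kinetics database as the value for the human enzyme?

Your S-tag sits on the C-terminus, where it can lower ACSL6 activity roughly tenfold relative to an N-terminal His tag. LC-MS will faithfully measure a slowed enzyme, and the published value shares your construct.

Before submitting, make N-terminally His-tagged and untagged versions, both ending at the last native residue. Express all three separately, quantify them with the same ACSL6 antibody, and fit background-subtracted rates per enzyme. Submit the untagged parameters if they disagree. Not every lab sees the same loss, so measure yours instead of multiplying by ten.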